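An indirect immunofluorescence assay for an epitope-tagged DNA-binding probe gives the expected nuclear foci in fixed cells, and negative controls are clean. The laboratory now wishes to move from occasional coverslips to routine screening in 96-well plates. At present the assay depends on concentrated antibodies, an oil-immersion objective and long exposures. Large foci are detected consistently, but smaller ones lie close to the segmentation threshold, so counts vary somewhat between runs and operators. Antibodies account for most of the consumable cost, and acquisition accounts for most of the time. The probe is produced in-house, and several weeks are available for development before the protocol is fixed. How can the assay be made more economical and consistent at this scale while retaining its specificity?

The most useful change is probably to put more copies of the epitope on the probe. It is made in-house, and more signal per bound molecule could allow more dilute antibodies and shorter exposures while lifting small foci clear of the threshold. The DNA-binding domain stays the same, so specificity has a good chance of being preserved.

Make versions with six and twelve copies, split between the termini if both tolerate a tag, and confirm that each purifies at full length. For ALFA-tagged dCas9 with two-layer detection, six at each end is a good starting design, roughly twice as bright as three at each end. Three copies alone may be no brighter than one, possibly because antibodies crowd each other, and short flexible linkers are fine but cannot replace extra copies. Avoid jumping to twenty-four, which can weaken labelling and raise background. The best number may differ for your probe and tag, so compare the new versions with the current probe at equal molarity, across antibody dilutions from the present concentration to about tenfold lower. Choose the shortest array that gives good contrast for small foci, because long arrays can also reduce yield.

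Next, test a directly labelled primary antibody or nanobody, which removes an incubation, although it sacrifices secondary amplification and may gain little from extra tags. If retagging fails, try a brighter secondary first. Tyramide amplification saves much more primary antibody, but adds a timing-sensitive step and can merge neighbouring foci.

Use black, glass-bottomed plates with 30 to 50 µl of antibody per well, sealed against evaporation. Try a 40x air objective of about 0.95 NA with hardware autofocus and a few z-planes, or water immersion if small foci are lost. Stop acquiring once a preset number of nuclei, typically 200 to 500 per well, is reached.

For consistency, fix the staining times, aliquot single lots of probe and antibody, and use one automated pipeline with illumination correction and spot detection relative to local noise. Put positive, no-probe and non-binding or target-free controls on every plate, distributed across it.

Before fixing the protocol, compare it with the coverslip assay on three separate days with two operators. Counts may rise as small foci become detectable, so confirm that the negatives stay clean and that counts change little when the threshold is shifted. A Z′ above about 0.5 is a good target for screening.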